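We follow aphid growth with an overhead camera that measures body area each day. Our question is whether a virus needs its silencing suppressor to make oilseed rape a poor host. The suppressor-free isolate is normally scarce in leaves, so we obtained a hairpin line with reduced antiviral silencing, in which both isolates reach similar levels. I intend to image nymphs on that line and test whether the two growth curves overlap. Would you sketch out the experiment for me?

Overlapping curves would leave your question open. Knocking down silencing, like mutating it, may change the reason aphids stay small, and body area cannot distinguish an underfed nymph from a poisoned one.

1. Include the unmodified parent alongside the hairpin line. Give each both isolates and a mock treatment, and verify virus levels.
2. Calibrate area against weight. Image at least 24 newborn nymphs per group for five days, and divide the change in log weight by elapsed days.
3. Continue imaging on healthy parent plants. Judge recovery by growth rate against transferred mocks of the corresponding line.
4. Wire about 15 other adults per group for 12-hour electrical penetration graphs. Compare phloem ingestion with mocks, including early and late halves.

Call reduced ingestion plus recovery deterrence, and normal or greater ingestion without recovery probable toxicity. Mixed results settle nothing.

Most importantly, compare each diagnosis with that for intact virus in the parent. If the suppressor-free isolate matches it in the hairpin line, the suppressor is not required to trigger it. A different mechanism appearing only with intact virus in hairpin plants suggests a latent suppressor activity, which does not explain ordinary infection.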